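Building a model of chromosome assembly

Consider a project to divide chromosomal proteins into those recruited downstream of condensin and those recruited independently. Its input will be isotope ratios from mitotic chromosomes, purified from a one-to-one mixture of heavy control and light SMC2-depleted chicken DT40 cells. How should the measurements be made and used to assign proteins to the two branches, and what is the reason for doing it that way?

Each ratio arises from two things: the quantity of chromosomes each culture contributes, and what those chromosomes carry. When these cells are mixed before purification, the depleted chromosomes appear to lack almost half their core histones, despite keeping their histones per DNA and their nucleosome spacing. A literal reading would put histones in the dependent branch, and H4 normalization alone does not rescue the data.

The evidence is limited and the cause is unsettled. Depleted chromosomes might be fragile and lost during purification, or depleted cultures might supply fewer mitotic chromosomes per counted cell. Nobody knows why rescaling fails. The advice rests on the fact that matching DNA makes the histones comparable.

First examine the unscaled histone ratios. If they shift together, prepare chromosomes separately, under identical conditions, from cultures at least 80% mitotic. Combine equal DNA as measured by PicoGreen, and check that the histones agree. Continued disagreement calls for rechecking the assay and considering a real change. Once they agree, divide every depleted/control ratio by that of H4, and assign only reproducibly reduced proteins to the dependent branch.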